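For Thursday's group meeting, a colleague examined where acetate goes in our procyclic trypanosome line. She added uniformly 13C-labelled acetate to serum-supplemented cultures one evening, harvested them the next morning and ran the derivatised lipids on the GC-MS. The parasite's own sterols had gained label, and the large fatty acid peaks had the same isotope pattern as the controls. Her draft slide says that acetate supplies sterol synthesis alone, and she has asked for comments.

The labelled sterols establish uptake, but the word "alone" is unsupported. Large peaks do not promise a strong labelling signal, because scavenged lipid adds bulk without adding tracer. With five to ten times more material, fatty acids could match the sterols in acetate incorporation and remain within the noise of natural 13C.

She should first divide an independent estimate of tracer carbon incorporated by the carbon in each pool. If that excess is comparable to the variation among controls, she needs 14C, which has virtually no natural background.

She can label about 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate, leaving other nutrients unchanged. After extraction, an hour at 80°C in methanol and sulfuric acid (40:1) prepares the lipids for thin-layer separation. Dividing each band's dpm by medium dpm per nmol of acetate, hours and cell number gives comparable rates.

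Until then, the slide should say that fatty acid enrichment was below detection. Dilution remains unproven as the cause, and repeating the labelling in delipidated serum would help test it.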